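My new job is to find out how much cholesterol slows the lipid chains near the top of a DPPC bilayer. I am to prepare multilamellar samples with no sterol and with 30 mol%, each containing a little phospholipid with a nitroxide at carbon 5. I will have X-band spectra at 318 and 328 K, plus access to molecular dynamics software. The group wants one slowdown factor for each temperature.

Most people would fit the spectra and divide one correlation time by the other. That would give me the label's slowdown, though, and I have been asked for the lipid's. In all-atom simulations of fluid DPPC, this much cholesterol roughly doubles the label's time, yet carbon 5 of the host orders strongly with hardly any change in its effective time. The evidence comes from one force field and labs get differing results, so I need to check our system.

First, I will simulate the labelled bilayer in both compositions at both temperatures, with independent runs of each.

Second, I need matching axes, since the answer depends on which I follow. I will take the cross product of the two N–C bonds for the label, and of the two C–H bonds at carbon 5 for the host, and normalise both.

Third, I will calculate C(t) = ⟨P2(u(0)·u(t))⟩ for each axis u, where P2(x) = (3x² − 1)/2, averaging over molecules and time origins. Any curve without a plateau needs a longer run.

Fourth, I will fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². The order S and the effective time wτ1 + (1 − w)τ2 go in separate columns. I will then divide the time with cholesterol by the time without it, for label and host, taking errors from the independent runs.

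Fifth, I will predict spectra and compare them with ours. Twelve labels followed for 100 ns each is workable, provided the line shape converges. Broader lines alone won't confirm slowing, because order broadens them too. For the host's motion, comparing its C–H dynamics with NMR relaxation is the first test worth trying.

Where the two ratios agree within small errors, I will report that the label tracks the lipid for that model and temperature. Where they differ beyond error, I will report both and assign the EPR factor to the label alone.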